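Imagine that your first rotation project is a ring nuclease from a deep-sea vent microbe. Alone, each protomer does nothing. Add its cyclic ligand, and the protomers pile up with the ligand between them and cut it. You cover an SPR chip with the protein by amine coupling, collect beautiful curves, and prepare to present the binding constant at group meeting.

Present that number and you may understate the affinity by more than an order of magnitude. Surely, you say, the sandwich tightens binding? But on a crowded chip it also cuts, the fragments float away, and your software calls that dissociation.

So spread the protomers out. Keep halving the protein you couple until KD stops falling, and present that plateau. Then check that an uncuttable analogue gives the same answer on crowded and sparse chips alike. We know this behaviour from only one enzyme, so that check is your evidence.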